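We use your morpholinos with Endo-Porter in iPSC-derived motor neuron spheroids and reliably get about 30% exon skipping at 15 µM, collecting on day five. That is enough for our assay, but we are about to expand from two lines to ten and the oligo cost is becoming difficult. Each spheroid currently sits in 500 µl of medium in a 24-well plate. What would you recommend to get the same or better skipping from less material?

I'd cut the volume and keep the concentration. Move each spheroid into 100 µl in a round-bottom, ultra-low-attachment 96-well plate, with 15 µM morpholino and your current Endo-Porter concentration. That takes you from 7.5 to 1.5 nmol per dose, so ten lines would use the same amount of oligo as two do now.

The main risks are evaporation and spent medium. Fill the outer wells with PBS, and if the medium yellows before day five, use 150 µl or replace half with medium containing both reagents. If your assay needs the larger wells, transfer the spheroids after treatment. Where fusion doesn't matter, or you can keep them apart, sharing a well gives similar savings.

Before scaling up, compare the small format with your current one in both established lines. In the same plate, try 5, 10 and 15 µM morpholino against 4, 6 and 8 µM Endo-Porter, checking neurite health as well as skipping, since better delivery may let you use less oligo. Using smaller spheroids may also raise skipping. A vivo-morpholino can work at lower concentrations, but its price and toxicity make it my fallback.

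If your assay can wait, also collect at two and four weeks. Skipping after one dose can build for weeks in mature retinal organoids, probably because the oligo enters slowly and persists in nondividing cells. That may not hold in motor neurons, so check whether a single lower dose reaches your 30%, keeping feeds consistent because they remove oligo.

Finally, check the target sequence for variants in the eight new lines before placing one larger order, and confirm skipping in each, as uptake can differ.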